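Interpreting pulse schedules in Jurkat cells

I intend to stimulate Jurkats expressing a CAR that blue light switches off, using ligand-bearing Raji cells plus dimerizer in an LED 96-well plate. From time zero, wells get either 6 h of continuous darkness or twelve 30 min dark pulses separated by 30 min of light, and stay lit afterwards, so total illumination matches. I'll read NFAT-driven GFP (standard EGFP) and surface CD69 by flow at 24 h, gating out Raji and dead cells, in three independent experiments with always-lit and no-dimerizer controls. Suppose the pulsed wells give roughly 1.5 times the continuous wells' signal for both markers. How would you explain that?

The obvious reading is that six hours of receptor signalling yields more output when it is delivered in pulses. Both schedules have the same total dark time and light exposure, so the difference would lie in how the cells process input over time.

What could undo this is the fixed endpoint. Continuous stimulation finishes at 6 h and pulsed stimulation at 11.5 h, so the continuous wells have longer to lose their GFP and CD69. The relevant gap, however, is between the average times of stimulation, which are 3 h and 5.75 h. For a difference of 2.75 h to produce a 1.5-fold ratio through decay alone, the markers would need half-lives of a little under 5 h.

Standard EGFP has a half-life of roughly a day. That gives the pulsed wells an advantage of about 8%, or roughly 15 to 20% if you also allow for dilution by cell division. Surface CD69 turns over faster, but it typically remains elevated for many hours after stimulation ends, and even an assumed half-life of 10 h gives only about 20%. Decay may therefore pad the ratio a little, but it cannot plausibly produce 1.5-fold, particularly in a protein as stable as EGFP.

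The obvious reading holds, and two mechanisms could contribute. First, downstream signals outlast the receptor input. NFAT takes minutes to be rephosphorylated and exported, and induced transcription factors and transcripts persist longer, so each of the twelve pulses earns a tail of activity that the continuous block earns only once. Second, sustained signalling engages negative feedback and receptor downregulation, making its later hours less productive, whereas breaks may allow partial recovery. Your endpoint does not separate these mechanisms, but it does support the conclusion that the cells accumulate signal across 30 min gaps and get more gene expression per minute of input from pulses.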